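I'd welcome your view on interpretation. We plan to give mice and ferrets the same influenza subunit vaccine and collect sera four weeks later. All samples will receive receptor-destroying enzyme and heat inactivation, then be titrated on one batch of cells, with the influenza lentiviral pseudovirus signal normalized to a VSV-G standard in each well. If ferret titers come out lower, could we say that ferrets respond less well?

You would be comparing two groups through a standard that is exposed to each group's samples. If one group depresses that standard, its normalized values rise without any change in the thing you care about. In E. coli, for instance, the activated regulator LuxR can turn down a common reference promoter, so promoters measured against it gain strength only on paper.

Your reference is VSV-G, and the condition that might depress it is the serum's species. Were both sera to leave 25% of the target infectious, but ferret serum also halved the standard, you would see 25% for mice and 50% for ferrets. Equal responses would look like a ferret deficit.

That is a real possibility. Ferret sera can neutralize VSV-G nonspecifically after both of your treatments, while mouse sera reportedly don't. There is little evidence on how much or how often, and no known mechanism.

Validate the envelope in each species first. RdPro is the best candidate, since it appears unaffected by either. Test several immune and pre-immune sera over your full range, requiring infectivity near 100% of no-serum wells with no trend. If you have only VSV-G and it is inhibited, normalize both species to no-serum wells and use paired pre-immune sera to establish specificity.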